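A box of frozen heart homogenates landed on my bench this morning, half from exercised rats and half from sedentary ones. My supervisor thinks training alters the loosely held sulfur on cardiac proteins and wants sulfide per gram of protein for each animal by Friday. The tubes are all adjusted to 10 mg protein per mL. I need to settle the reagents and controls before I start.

My biggest decision is what to heat the protein with. I am tempted to include ascorbate as a reductant, but base alone liberates sulfide, and in NaOH at 80 °C ascorbate makes albumin yield far less. Why it does so is unknown. It stays on the shelf.

Each tube gets 50 µL homogenate, which is 0.5 mg protein, and 100 µL of 0.4 M trisodium phosphate, for tighter replicates than NaOH would give. Next come 50 µL of 0.5 M SDS, to keep protein out of the pellet, and 15 µL of 10% zinc acetate. Postponing zinc until after heating would throw away most of my signal. Release also takes time, so I will allow a full 45 minutes of shaking at 95 °C with the lids closed.

Afterwards I will pellet at 8,000 g for 2.5 minutes and do three washes with phosphate-buffered saline. Color development takes 30 minutes in 200 µL water plus 50 µL of 70 mM N,N-dimethyl-p-phenylenediamine and 40 mM ferric chloride in 4 M HCl. To reduce background, I will add 50 mg NaCl, 500 µL acetonitrile and 21 µL of 5 M NaOH, evaporate the upper phase and take it up in 25 mM HCl. Absorbance at 663 nm, against identically handled blanks and sulfide standards, gives nanomoles, which I divide by 0.5 mg for µmol/g.

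I want albumin both alone, where I expect around 270 µmol/g, and spiked into homogenate to check recovery. Parallel aliquots will first get 50 mM TCEP for 30 minutes at 37 °C, which should remove roughly four fifths of the signal. That cannot prove polysulfides, because TCEP also breaks disulfides, themselves a source of sulfide here. Friday's table will compare alkali-labile sulfur between the groups.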